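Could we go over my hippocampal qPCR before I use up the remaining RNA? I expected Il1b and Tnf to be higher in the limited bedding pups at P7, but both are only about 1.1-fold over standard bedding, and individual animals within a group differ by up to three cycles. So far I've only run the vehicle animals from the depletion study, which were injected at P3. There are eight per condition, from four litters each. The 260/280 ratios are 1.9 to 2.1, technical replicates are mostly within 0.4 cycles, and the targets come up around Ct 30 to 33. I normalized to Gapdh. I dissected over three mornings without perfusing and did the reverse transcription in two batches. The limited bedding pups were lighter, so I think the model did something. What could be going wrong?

My best bet is that there is little baseline difference to find. Limited bedding can reduce weight without raising resting cytokines, and effects may emerge only after an immune challenge. However, an eightfold spread with four litters per condition could hide a modest increase. I would check these sources in order:

- The P3 injection may have caused variable inflammation in both groups, especially if it was intracranial. Compare with uninjected pups.
- Dissection morning or reverse transcription batch may be adding noise. Plot delta Ct by each, then by litter and sex. If reverse transcription batch matters, redo it in one run.
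- Gapdh may be unstable. Check its raw Ct by group, and add two references such as Hprt1 and Ywhaz.
- At Ct 30 to 33, genomic DNA, primer dimers and residual blood can matter. Check melt curves and no-RT controls, and perfuse with cold PBS next time.

Your replicates are too close for qPCR pipetting to explain the spread. Save the RNA until you have made the plots and tested the references on existing cDNA. If Il1b and Tnf remain high in the same pups regardless of batch or reference, suspect real inflammation.

If the assay holds up, use more litters next time, analyze with litter as a random effect, and include uninjected and LPS-challenged pups. If your vehicle is empty liposomes, run saline alongside uninjected pups under both bedding conditions, since the liposomes themselves can alter newborn microglia and might change their response to stress.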